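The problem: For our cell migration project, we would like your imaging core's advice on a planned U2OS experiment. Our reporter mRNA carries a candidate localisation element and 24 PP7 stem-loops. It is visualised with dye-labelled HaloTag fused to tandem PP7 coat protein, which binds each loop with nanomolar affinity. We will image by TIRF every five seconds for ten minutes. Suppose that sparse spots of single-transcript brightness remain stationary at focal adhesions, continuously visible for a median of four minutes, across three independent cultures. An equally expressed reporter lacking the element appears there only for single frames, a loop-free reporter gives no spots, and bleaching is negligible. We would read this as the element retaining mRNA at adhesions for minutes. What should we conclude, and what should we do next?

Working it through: The proposed reading requires that a persistent spot be one RNA staying in place because of the element. Several other things could produce such a spot.

Coat protein or dye might stick to adhesions, but that would also happen with the loop-free reporter, which gives no spots. The loops or their protein coat might tether the RNA, or adhesions might simply hold the membrane close enough for TIRF to reveal passing transcripts. Both explanations apply equally to the element-free reporter, which is equally expressed yet appears only for single frames.

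Label exchange deserves more thought, since nanomolar binding allows individual coat proteins to come and go. With 24 loops, however, they exchange independently on the same RNA, so the spot continues to report that molecule. Could the RNAs themselves be exchanging, with a succession of brief visitors imitating one resident? Independent arrivals frequent enough to fill about 48 consecutive frames would often overlap, producing brightness steps and busier adhesions. Sparse, stationary, unbroken spots of single-transcript brightness fit that poorly. A site that instantly replaced each departing transcript is conceivable, but nothing here suggests one.

Coat-bound decay fragments are a known possibility with stem-loop reporters. Yet a released loop array should behave like the element-free control. To stay put, it would still need an attachment conferred by the element, so this gives no competing explanation for the anchoring, although the images do not certify that every transcript is intact. Negligible bleaching and agreement across three cultures leave little reason to suspect the optics or an unusual preparation.

The stated result therefore supports, with good confidence, the conclusion that the element retains reporter mRNA at adhesions for minutes. Four minutes is an observed median, which may understate residence because some events will outlast the ten-minute movie. No additional control is needed for that claim. The experiment should proceed as designed, followed by deletions within the element to find the region responsible and test whether losing retention affects migration.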